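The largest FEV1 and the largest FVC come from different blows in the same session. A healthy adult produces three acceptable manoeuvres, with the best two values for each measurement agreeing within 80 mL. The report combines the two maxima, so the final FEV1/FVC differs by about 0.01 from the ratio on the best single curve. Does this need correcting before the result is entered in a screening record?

No, enter it as reported. ATS/ERS standards say to take the largest FEV1 and the largest FVC from the acceptable manoeuvres, even when they come from different blows, and to calculate FEV1/FVC from those two values.

A difference of about 0.01 from the best single curve is ordinary variation between blows. Three acceptable manoeuvres agreeing within 80 mL also comfortably meet the adult repeatability limit of 150 mL, making this a grade A session for both measurements, so there is no need to repeat it.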